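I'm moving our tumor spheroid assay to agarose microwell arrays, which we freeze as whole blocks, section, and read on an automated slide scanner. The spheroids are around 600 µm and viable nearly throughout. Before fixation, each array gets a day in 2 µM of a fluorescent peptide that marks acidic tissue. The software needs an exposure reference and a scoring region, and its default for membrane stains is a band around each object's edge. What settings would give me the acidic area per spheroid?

Set exposure on the spheroid centers and score the full radius. Assuming you use pH-low insertion peptide (pHLIP) variant 3, retention at low pH wins out over limited penetration by 24 hours. Moving inward, you should see a moderately lit border, a darker ring at approximately 50-100 µm, and then much stronger fluorescence. The default would risk saturating that core while scoring peptide that has merely stuck to the outside.

Prepare a companion array with K-pHLIP, which cannot undergo acid-driven insertion, using the same dye, dose, and timing. Cut serial 5 µm sections and have the software choose the largest cross-section of each spheroid, since their equators will not all share a plane. Export background-subtracted intensity in 20 µm shells. Count as acidic the area inside the dark ring where pHLIP increases while K-pHLIP stays low. Leave out the border, which both peptides should label similarly.

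Inspect the first array by eye before automating, as these zones have been shown in just one colorectal line. If well-centered sections have faint cores, vary incubation length and spheroid size to tell inadequate delivery from insufficient acidity.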